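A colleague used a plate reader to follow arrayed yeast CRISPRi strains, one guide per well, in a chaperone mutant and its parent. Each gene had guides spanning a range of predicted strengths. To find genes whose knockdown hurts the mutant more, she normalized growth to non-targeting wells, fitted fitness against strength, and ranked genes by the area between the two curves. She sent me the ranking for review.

The ranking may be incomplete. Where slight repression already nearly stops the parent growing, most wells look alike in both backgrounds. Extra sensitivity in the mutant then appears only with the faintest guides and contributes little area. I advised her to refit without pinning the intercepts, subtract parent from mutant fitness at zero predicted strength, and bootstrap both scores across replicates. She should report every gene for which either 95% interval excludes zero. Genes that fail to grow with any guide in either background remain unresolved.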